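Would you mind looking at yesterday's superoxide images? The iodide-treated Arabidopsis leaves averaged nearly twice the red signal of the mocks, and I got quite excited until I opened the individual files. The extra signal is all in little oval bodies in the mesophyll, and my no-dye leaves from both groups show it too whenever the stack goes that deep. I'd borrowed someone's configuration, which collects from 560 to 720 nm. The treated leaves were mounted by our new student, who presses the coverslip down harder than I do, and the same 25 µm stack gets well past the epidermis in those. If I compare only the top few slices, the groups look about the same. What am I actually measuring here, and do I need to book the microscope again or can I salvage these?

You're almost certainly measuring chlorophyll. Those ovals are chloroplasts, which fluoresce strongly from about 650 nm upwards, well inside your window. The harder mounting brought more mesophyll into the treated stacks, which explains the apparent doubling.

You can partly salvage the files. Select the epidermis by anatomy rather than slice number, avoid guard cells and underlying chloroplasts, and subtract the background from matching regions of the no-dye leaves. If you're using DHE, epidermal nuclei are good regions to measure. Unless you saved spectral data, though, you can't cleanly separate dye from chlorophyll. Treat the result as preliminary: it shows no obvious difference so far, but could hide a modest one.

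I'd book again for anything you want to report. For DHE, excite at 488 or 514 nm and collect about 570 to 620 nm, with a separate chlorophyll channel at 660 to 720 nm. Check first that a no-dye leaf is nearly dark in the dye channel, even in the mesophyll, and include a positive control, such as a leaf treated with methyl viologen in the light.

Have one person mount both groups, with a spacer of double-sided tape under the coverslip, since squashing can itself trigger ROS production. Start every stack at the leaf surface and analyse the same cell layer throughout.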